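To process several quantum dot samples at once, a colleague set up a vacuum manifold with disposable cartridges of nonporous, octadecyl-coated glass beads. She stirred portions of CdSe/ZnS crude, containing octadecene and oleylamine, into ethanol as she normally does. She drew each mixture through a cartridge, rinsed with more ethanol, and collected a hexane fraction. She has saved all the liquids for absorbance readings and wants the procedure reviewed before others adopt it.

The loading step needs revising. Whether suction or a pump moves the liquid, these beads retain dots through the oil that wets them. Ethanol removes part of that oil and turns the dots into aggregates that will not stick unaided. She should examine her saved flow-through under UV, since some product is probably there.

For the next attempt, she should prewet each cartridge with methanol and apply the crude together with methanol, deliberately keeping two liquid phases. A reasonable starting load is 1 mL of crude per 12 mL of bed, with the bottom quarter remaining nonfluorescent.

Washes should be scaled to the volume that flushes out 99.5% of a dye pulse. About two such volumes of methanol come first. Ethanol, being the more powerful extractant, follows for only half a volume, or less if the drips begin to glow. Hexane then recovers the product.

Performance on a manifold is unverified, so she should confirm bead coating in a vial and compare dilution-corrected absorbance times volume for product and feed.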